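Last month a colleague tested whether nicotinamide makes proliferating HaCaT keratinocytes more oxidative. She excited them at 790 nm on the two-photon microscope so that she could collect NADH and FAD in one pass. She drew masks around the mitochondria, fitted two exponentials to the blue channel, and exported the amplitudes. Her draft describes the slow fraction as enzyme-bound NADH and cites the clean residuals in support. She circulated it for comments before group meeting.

The draft's assignment is not yet supported. Proliferating keratinocytes hold plenty of keratin, and its blue fluorescence, lasting around 1.5 ns, merges into the slow term without spoiling the residuals. It also lies within the mitochondrial masks. Adding another exponential is unlikely to separate it.

The essential revision is new acquisition at 720–750 nm, collecting around 450–470 nm, because 790 nm lies where keratin interferes strongly. FAD needs its own pass. Excitation at 900 nm with detection above 510 nm is an option she would have to validate.

She should choose the NADH wavelength by measuring solutions of NADH, keratin, and the two mixed across 725–810 nm, followed by HaCaT and keratin-free cells. If only the HaCaT cells lengthen toward 1.5 ns, keratin is implicated, and she should image below that onset.

The revised figure should show distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) and mark amplitude ratios as apparent. An immunoblot should establish whether nicotinamide alters keratin levels. Silencing keratin 5, with a non-targeting control, could expose remaining interference, but cannot quantify it because silencing may change cell physiology too.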